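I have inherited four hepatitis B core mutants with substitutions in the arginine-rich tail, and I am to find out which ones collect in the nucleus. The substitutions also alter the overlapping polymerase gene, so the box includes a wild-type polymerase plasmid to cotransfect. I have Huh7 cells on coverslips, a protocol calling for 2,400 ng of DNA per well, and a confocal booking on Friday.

My instinct is to split the DNA evenly so that no cell lacks polymerase. But polymerase supplied in trans tends to keep core in the cytoplasm, so I could weaken the very shift I am looking for.

I want polymerase below one-fifth of the core plasmid's mass, which means below one-sixth of the total, or 400 ng. I'll use 300 ng with 2,100 ng of core plasmid for every construct. That limit rests on experience with one polymerase construct, so I should check ours. Once I have a nuclear mutant, I'll fix its dose and add 0, 75, 150 or 300 ng of polymerase, topping up with empty vector. If nuclear staining drops with dose, I'll go lower.

I can't assume wild type will be cytoplasmic, either. It can be nuclear early on or at low expression, so I'll map a few doses and times first. Then I'll match dose, harvest and antibody across constructs and blot for comparable core levels. No mutant gets labeled cytoplasmic until it stays that way without added polymerase.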